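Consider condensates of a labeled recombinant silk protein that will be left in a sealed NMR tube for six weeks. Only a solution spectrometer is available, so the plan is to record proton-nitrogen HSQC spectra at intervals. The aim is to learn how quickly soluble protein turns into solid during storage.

An HSQC signal arises through INEPT transfers, which survive in mobile segments and die away in rigid ones. Its integral is approximately I(t) = k × M(t) × r(t), where k is instrument sensitivity, M is the amount of mobile protein and r is its average response. Referencing removes k, leaving I(t)/I(0) = [M(t)/M(0)] × [r(t)/r(0)]. Fractional signal loss therefore measures conversion only if r stays constant.

For one FUS fragment under magic-angle spinning, that simple reading breaks down. Solid appears within hours of packing, yet INEPT strengthens and sharpens over weeks, even after the solid's cross-polarization signal plateaus. Calculating 1 − I(t)/I(0) would then give a negative amount of solid. Experience differs among labs, and silk needs a test of its own.

Compare referenced integrals at the start, two days and five weeks under identical conditions, weighing the tube for evaporation. If they grow, finish by checking the tube contents for fragments on a gel beside frozen starting protein.

Because one integral cannot determine both M and r, give the HSQC its own curve and take the solidification rate from an insoluble-protein assay on matched samples.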